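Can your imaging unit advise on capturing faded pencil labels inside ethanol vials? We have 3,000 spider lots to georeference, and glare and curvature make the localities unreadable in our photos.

Your best bet is to photograph each closed vial submerged in a flat-sided glass tank of water. This removes most of the distortion from curvature and much of the glare, without disturbing the specimens. Try the following on about 20 difficult lots first.

1. Check the seal and hold the vial in a simple cradle, with the label close to the tank wall. Use 70 to 75% ethanol as the bath, with ventilation, if the closures are doubtful. Keep any external labels out of the liquid.
2. Set the camera square to the wall with a 60 to 100 mm macro lens. Start at f/8 to f/11 and ISO 100, and shoot RAW from a tripod.
3. Place two diffused lights at about 45 degrees, and shoot through a hole in black card to hide reflections.
4. If shine remains, put polarizing film over both lights in the same orientation and rotate a lens polarizer until it disappears. Graphite is reflective, so this often darkens the writing too.
5. Convert to grayscale and adjust levels in a batch, keeping the originals. The red channel often gives the best contrast on browned paper.

For stained paper or amber ethanol, try near infrared at around 850 nm with a converted camera, since graphite stays dark while many stains fade. If the pencil has rubbed away, remove the label with soft forceps and photograph it flat under low raking light to show the indentations. Folded or stacked labels will also need to come out, and photograph well under a glass slide in a shallow dish of ethanol. Open only one lot at a time to prevent mix-ups.

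At two minutes per vial, allow about 100 hours for the first pass, setting failures aside for later. Include the catalog number in every frame, and group the transcriptions by collector and date before georeferencing, because one legible label or field notebook can resolve a whole series.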